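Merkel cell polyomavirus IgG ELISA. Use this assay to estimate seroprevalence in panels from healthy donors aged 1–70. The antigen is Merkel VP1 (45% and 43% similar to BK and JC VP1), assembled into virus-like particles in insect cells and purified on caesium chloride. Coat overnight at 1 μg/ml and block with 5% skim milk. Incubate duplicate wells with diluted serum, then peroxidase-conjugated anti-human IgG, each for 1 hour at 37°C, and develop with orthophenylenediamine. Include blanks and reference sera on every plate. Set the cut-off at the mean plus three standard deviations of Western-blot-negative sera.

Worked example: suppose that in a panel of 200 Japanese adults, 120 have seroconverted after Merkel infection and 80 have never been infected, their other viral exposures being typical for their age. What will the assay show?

The assay should score about 120 of the 200 sera positive, giving a seroprevalence close to 60%. A few weak responders may fall below the cut-off, and an occasional uninfected donor may fall just above it.

Most of these adults, including the 80 never infected with Merkel virus, will have antibodies to BK virus, JC virus or both, so it is natural to ask whether those antibodies could bind the coating antigen. To inflate the estimate, they would have to recognise the outside of the Merkel particle. Antibodies to assembled polyomavirus capsids mainly target conformational epitopes on the surface loops of VP1, which are its most variable parts. At only 43–45% overall similarity, these loops are very different, and the conserved residues lie largely in the protein's core and internal contacts. Even BK and JC, whose VP1 proteins are far more closely related to each other, can be distinguished with particle-based assays.

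The Western-blot-negative sera used to set the cut-off will also commonly contain BK and JC antibodies, so any slight binding is already included in the background. Cross-reactivity should therefore make no material difference.

Provided that the blanks and reference sera perform as expected, report a Merkel cell polyomavirus seroprevalence of approximately 60%, with a 95% confidence interval of roughly 53–67% for a panel of this size.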